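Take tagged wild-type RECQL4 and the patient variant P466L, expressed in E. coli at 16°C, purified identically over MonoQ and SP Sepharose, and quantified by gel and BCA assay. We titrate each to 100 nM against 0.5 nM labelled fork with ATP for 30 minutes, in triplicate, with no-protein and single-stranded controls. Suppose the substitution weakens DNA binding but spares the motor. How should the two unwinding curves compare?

With only 0.5 nM fork, protein is in excess over most of the titration, so occupancy depends on protein concentration relative to its affinity. Weaker binding means that more protein is needed for the same occupancy, while an intact motor works normally once engaged.

If the comparison proved wrong despite clean controls, the likeliest hidden step would be purification. Gel and BCA measurements count inactive protein too, so a half-active mutant preparation would mimic twofold weaker binding. A trace of bacterial helicase could also add unwinding that the no-protein lane cannot reveal. However, cold expression and identical passage over both anion and cation exchangers limit these risks, and nothing given suggests unequal contamination. Batch variation could plausibly explain a shift of some tens of percent, but is a much less likely explanation for a severalfold one.

RECQL4 also anneals strands, so the gel reports net unwinding, and the curves may flatten or fall at high protein. To reverse their order, the substitution would have to impair annealing more than unwinding. Much of the annealing activity resides in the N-terminal region, which the variant retains, so reversal is unlikely, although re-pairing may limit the height of both curves.

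The P466L curve should therefore lie to the right of wild type, with less unwinding at low and intermediate concentrations and a narrowing gap as binding saturates. The two should approach a similar maximum if 100 nM is enough to saturate the mutant. Otherwise, the mutant will still be lower and rising at the last point, which would not demonstrate a motor defect. A direct binding measurement on the same fork, with a second preparation if the shift is small, would tie the displacement to affinity.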